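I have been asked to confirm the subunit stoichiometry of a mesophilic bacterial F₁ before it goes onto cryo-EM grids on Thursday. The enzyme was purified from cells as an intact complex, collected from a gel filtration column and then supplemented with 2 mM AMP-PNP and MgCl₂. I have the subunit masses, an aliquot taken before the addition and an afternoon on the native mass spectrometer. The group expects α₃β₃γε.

Most people would simply measure the sample and compare its mass with the expected sum. Is there any reason for me to do more?

AMP-PNP would concern me if I were building the ring from separate subunits. There it can yield nothing larger than α₂β₂γε, apparently because the third αβ pair is sensitive to small changes at the nucleotide site. Reports differ among labs, so anyone doing that should check their enzyme with ATP, ADP, ATPγS, AMP-PNP and no nucleotide side by side.

This enzyme, though, was assembled in the cell and met the analogue afterwards. Its third pair was already in place. The concern does not carry over, and I have no reason to screen nucleotides or change the ligand.

I will calculate 3M(α) + 3M(β) + M(γε), including tags, and also mark the mass without ε, which is easily shed. Then I will exchange the sample into ammonium acetate containing its nucleotide and magnesium and acquire under gentle conditions. If the mass matches, I will report α₃β₃γε.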